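Dear colleague,

At pH 5.8, a tablet made with the polymer HPMCAS-HF can release its drug beautifully. At 5.5, within the range reported for a fed monkey's gut, it may do no better than plain crystals, probably because the polymer stays undissolved while the drug crystallizes. A single test condition can sit inside one candidate's comfortable range and award it a lead that doesn't hold elsewhere. Keep that in mind for your project.

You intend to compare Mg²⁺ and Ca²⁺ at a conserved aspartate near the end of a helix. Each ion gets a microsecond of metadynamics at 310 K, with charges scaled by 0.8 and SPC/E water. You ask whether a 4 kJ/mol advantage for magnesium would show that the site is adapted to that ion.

Read your scaling factor as the test pH, and magnesium as the favoured tablet. The resemblance is only in the logic: here the lead comes from underrating the rival. At 0.8, magnesium behaves acceptably, but calcium can bind carboxylate about 3 kJ/mol too weakly, probably because it really retains more charge. You could be offering an evolutionary explanation for an artifact.

Please fit each ion separately to measured acetate binding. Start magnesium at 0.80 and calcium at 0.85, give the carboxylate the matching factor, and keep each system neutral. Carry the fitted values into your helix, and claim selectivity only if it stands well clear of acetate's. A difference of 1–2 kJ/mol won't settle it.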